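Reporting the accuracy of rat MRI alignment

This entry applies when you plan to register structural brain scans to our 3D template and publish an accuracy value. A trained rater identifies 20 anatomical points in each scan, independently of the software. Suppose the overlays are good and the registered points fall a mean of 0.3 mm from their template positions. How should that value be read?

1. Test both rater and software on a volume with a known mapping. Make it by warping the template with saved deformations from real registrations and changing its contrast. Known positions expose consistent marking bias, which repeat marking cannot.

2. Have the same rater mark the same points, blind to the deformations, and register the volume. Blinding keeps the answer from guiding the marks.

3. Calculate mean distances for rater versus truth, software versus truth, and software versus rater. In simulated mouse hindbrain sections, the first can be several times the second, so the third mostly reflects the rater. This step checks that risk for rat MRI.

4. Compare 0.3 mm with the rater's simulated error. If they are similar, your score is probably near the rater's limit. If 0.3 mm is much larger, look for misalignment or unclear anatomy. If it is clearly smaller, rebuild the test volume.

5. Publish 0.3 mm as combined rater and software error, with the three simulated values alongside. A warped template may be easier to align than a scan, so describe the software's value as probably optimistic.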